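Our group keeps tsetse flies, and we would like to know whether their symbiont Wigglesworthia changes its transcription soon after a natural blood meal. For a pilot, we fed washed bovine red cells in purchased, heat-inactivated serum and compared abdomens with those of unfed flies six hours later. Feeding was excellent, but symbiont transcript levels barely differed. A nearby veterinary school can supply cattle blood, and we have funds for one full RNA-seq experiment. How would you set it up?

Add a group fed unheated serum, matched to the heated meal in every other way. Heat inactivation disables blood components that can stay active in an insect's gut, so your pilot shows only no detectable change after a meal containing heat-inactivated serum. Heating can hide a Wolbachia response in Aedes albopictus. That evidence is limited and may not extend to tsetse, but this design will tell you.

1. Confirm by PCR that your experimental flies carry the symbiont.
2. Prepare serum from each animal and divide it. Hold half at 56°C for 30 minutes, and keep the other half fresh or promptly frozen. Your purchased serum cannot supply the unheated portion.
3. Combine each portion 1:1 with the same washed red cells. Record any anticoagulant, since EDTA inhibits complement, and check activity with a hemolysis assay.
4. Run unfed, heated and unheated groups together. Unfed flies are the baseline because tsetse live on blood. Begin with at least four pools of five abdomens per group, and let your pilot variance set the final number. Sample at six hours and, if possible, later.
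5. Deplete ribosomal RNA, because poly(A) selection discards most bacterial messages. Calculate abundance as symbiont reads divided by host-mapped reads, multiplied by one million.
6. Estimate three contrasts with confidence intervals. Unheated versus unfed comes closest to natural feeding. Unheated versus heated measures the effect of heating. Heated versus unfed describes your pilot diet.
7. Confirm by RT-qPCR using 2^−ΔCt, where ΔCt is the symbiont groEL Ct minus that of a stable fly reference gene. Add DNA qPCR to separate more bacteria from more transcription.

Base your claim about feeding on the unheated group. If the two meals differ, attribute that to heating, since complement is only one of the things it alters.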